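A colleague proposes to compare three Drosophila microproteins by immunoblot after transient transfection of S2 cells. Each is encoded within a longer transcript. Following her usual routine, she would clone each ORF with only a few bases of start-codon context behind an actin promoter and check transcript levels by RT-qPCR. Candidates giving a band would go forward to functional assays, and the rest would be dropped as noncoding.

The rule for dropping candidates needs revision, because it would discard human SEP53BP1. In HEK293T cells, that ORF gives abundant transcript but no visible protein from a minimal plasmid. Its own leader restores a band even though it introduces upstream AUGs, and the full leader with those AUGs mutated outperforms intact, shortened and unrelated leaders.

The effect is not established for fly ORFs or S2 cells, so the same design should be her first attempt, with controls. For each candidate, she should include all of the native leader and replace its upstream AUGs with GCG. She should run this beside the minimal clone and empty vector, holding the 3′ ends constant and measuring both RNA and protein. Any band should vanish when the ORF's own start codon is mutated.

Cell-free screening would be a poor substitute, since even bare SEP53BP1 translates in extract, where shorter leaders do better.

She can retain any minimal clone that expresses well. The plan should proceed with the three leader constructs added, and with no candidate rejected on its minimal clone alone.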